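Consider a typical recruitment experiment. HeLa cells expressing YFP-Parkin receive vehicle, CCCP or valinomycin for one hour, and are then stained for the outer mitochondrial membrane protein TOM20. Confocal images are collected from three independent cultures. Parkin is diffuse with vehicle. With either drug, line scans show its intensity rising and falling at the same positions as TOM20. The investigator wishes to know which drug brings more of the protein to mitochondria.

The choice of measurement follows from where the protein lands. When it arrives on vesicles that stop beside an organelle, much of the signal lies outside the organelle mask. Overlap then understates recruitment, and a proximity measurement is required. Here the two channels peak together under both drugs, so a TOM20 mask contains the recruited protein and ordinary overlap is adequate.

Outline each cell and subtract the background measured in a cell-free area. Threshold TOM20 by one rule throughout. Then divide the summed Parkin intensity inside that mask by the summed Parkin intensity of the whole cell. This is a Manders coefficient.

Even a diffuse protein has some signal within the mask, and depolarization changes mitochondrial shape. Therefore, also divide the coefficient by the fraction of the cell's area that the mask occupies. Evenly distributed protein gives an enrichment near 1, and recruitment raises it.

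Use unsaturated cells with similar expression, average them within each culture, and compare the drugs using those culture means.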